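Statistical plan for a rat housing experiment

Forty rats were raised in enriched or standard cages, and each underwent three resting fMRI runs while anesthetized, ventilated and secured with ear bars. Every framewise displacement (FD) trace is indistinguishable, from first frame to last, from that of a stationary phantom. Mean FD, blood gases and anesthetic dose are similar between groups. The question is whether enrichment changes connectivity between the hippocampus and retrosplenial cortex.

Similar mean FD can conceal confounding when subjects move in different ways, such as rare jerks in one group and steady jitter in the other. That calls for adjusting for several principal components of FD features. Here, however, the entire traces match a motionless object, so there is no measurable movement pattern to differ, and components would summarize registration noise. We will therefore run the usual analysis, averaging Fisher-transformed correlations across runs and comparing housing groups with cage as a random effect. Mean FD will be reported as a routine quality measure.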